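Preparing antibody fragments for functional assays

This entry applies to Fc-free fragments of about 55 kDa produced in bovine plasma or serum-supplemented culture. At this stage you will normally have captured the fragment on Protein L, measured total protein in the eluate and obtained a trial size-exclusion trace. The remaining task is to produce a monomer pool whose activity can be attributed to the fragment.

Such traces arise from everything Protein L retains, which can include bovine IgG, albumin–product complexes and kappa chains, whatever binding charts suggest.

1. Test the eluate for IgG, because carryover depends on the feed and fetal serum contributes little.
2. If needed, pass it through Protein G and keep the flow-through, because IgG binds. Skip this if your fragment also binds.
3. Separate by size and reject the dimer shoulder, because albumin complexes elute early.
4. Inspect fractions on silver-stained, nonreducing 8% gels before pooling, because 50 kDa kappa species accompany monomer.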